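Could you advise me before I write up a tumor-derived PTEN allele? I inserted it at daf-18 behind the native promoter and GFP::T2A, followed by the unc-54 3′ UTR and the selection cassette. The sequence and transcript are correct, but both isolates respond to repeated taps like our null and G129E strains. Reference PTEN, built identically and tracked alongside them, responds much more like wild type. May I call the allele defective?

Yes, you may. A transcribed insert can misleadingly look null when the construct cannot support rescue even by normal PTEN, as happens between the daf-18 promoter and its own 3′ UTR. You already have the arrangement that works, with GFP::T2A, the unc-54 UTR and the cassette retained, and your reference strain confirms it.

Keep your strains and proceed with the usual analysis. Compare each isolate with the humanized reference, using plates as replicates, and show both negative controls. Describe the allele as loss of function for tap responses.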